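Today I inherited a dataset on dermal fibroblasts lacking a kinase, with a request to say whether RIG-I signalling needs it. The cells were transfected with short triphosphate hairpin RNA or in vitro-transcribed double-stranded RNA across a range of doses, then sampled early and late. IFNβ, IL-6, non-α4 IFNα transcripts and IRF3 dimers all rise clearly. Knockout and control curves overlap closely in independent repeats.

I would distrust matching interferon if it rested on wild-type Sendai infection alone, where a contributor's absence can go unnoticed, possibly because of the viral C and V antagonists. These cells received only RNA, so no viral proteins were present. The measurements also cover NF-κB, IRF7 and IRF3.

I can therefore take the overlap at face value without ordering mutant viruses. I will report the knockout-to-control ratios with confidence intervals and conclude that the kinase appears dispensable for RIG-I signalling in these fibroblasts, allowing that another kinase could substitute for it.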